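When is a sample too processed to be useful? Tissue tagged with biotin for protein capture is often discarded after an avidin-based colour stain. Yet sections stained with Deep Space Black give protein profiles much like unstained ones, probably because hot detergent strips away the avidin and leaves the anchored tag.

Coral algae offer a stranger case. Formalin kills them, but those alive at fixation reportedly still shut out trypan blue, while those already dead take it up. Nobody knows why. In both cases, information outlives a step expected to ruin it.

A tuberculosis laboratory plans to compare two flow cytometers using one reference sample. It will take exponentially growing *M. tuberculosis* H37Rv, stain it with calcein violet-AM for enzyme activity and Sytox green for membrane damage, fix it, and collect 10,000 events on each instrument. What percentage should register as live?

These cells will also be dead when read, but a detector needs only a lasting trace of their former state. The dyes provide that trace, as the biotin tag and the algae's colour do. Anyone who writes off a third of it could approve a badly gated instrument reading 65%.

Expect about 90–95% calcein-only and 0–5% Sytox-only, though these figures come from one laboratory. Both stains survive, by an unknown mechanism, and 60–70% is more typical of old cultures turning double-positive. Unlike the algae, these cells need staining first: allow an hour at 37°C, pellet, then give 30 minutes in 4% formaldehyde, with inactivation validated locally. On each instrument, fit the Sytox boundary around the stained live population.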